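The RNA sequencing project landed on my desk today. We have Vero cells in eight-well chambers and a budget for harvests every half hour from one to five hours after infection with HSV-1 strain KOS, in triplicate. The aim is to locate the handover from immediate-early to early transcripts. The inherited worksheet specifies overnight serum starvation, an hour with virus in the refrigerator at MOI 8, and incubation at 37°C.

A handover will only look sharp if the cells in a well pass through it together. With this worksheet, even the middle half could take about an hour to switch on, which covers two of my sampling intervals. An acid wash is tempting, but the delays appear to lie largely within the nucleus, beyond its reach.

My main edit is therefore 39°C for the entire incubation. After the hour at 4°C, rocked each quarter hour, I'll rinse once with cold PBS. Then I'll add 80 µL of ice-cold medium, immediately add 320 µL at 42°C, and start the clock. The cold portion guards against overheating. Separate slides for each harvest will spare the others from cooling.

My second edit is MOI 20. Eight misses hardly any cells, but that tells me nothing about when they start. I'll drop the starvation and add 39°C mocks at every harvest to account for heat-induced host transcripts.

Before ordering libraries, I'll stain for ICP4 across time at both temperatures, since the tightening is established mostly for the heat-responsive CMV promoter. I won't promise synchronized late genes.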